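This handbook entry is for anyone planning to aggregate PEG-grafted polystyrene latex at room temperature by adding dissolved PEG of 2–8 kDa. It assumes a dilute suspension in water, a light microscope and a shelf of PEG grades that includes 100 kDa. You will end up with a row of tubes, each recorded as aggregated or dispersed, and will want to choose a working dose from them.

If an onset has already been measured for your polymer, latex and conditions, use it. Otherwise, follow these steps.

1. **Lay out final doses of 15, 40, 80 and 150 mg/mL.** This choice matters most. Although a few mg/mL of 100 kDa PEG clusters the latex, the short grades appear to take something like 40–50 times that mass. A slightly enlarged long-chain recipe may produce nothing. Keep the lower doses, as the grades have no established individual thresholds.

2. **Dissolve the short PEG at 300 mg/mL.** Combining this with an equal volume of latex reaches the top dose. Dilute it to 160, 80 and 30 mg/mL for the other tubes.

3. **Give every tube the same final latex concentration, matching your intended use.** The threshold shifts with particle concentration.

4. **Add a polymer-free tube and tubes with 1, 3 and 6 mg/mL of 100 kDa PEG.** The first reveals aggregation unrelated to added polymer. The others show that this latex can be flocculated.

5. **Keep the rack at 20 °C.** Long-chain flocs disperse at 40–50 °C and return at 70–80 °C, so heat changes the answer. Cool any solution that you warmed to dissolve it.

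6. **Inspect each tube under the microscope and look for sediment, for up to two weeks.** Short-chain samples may settle quickly, but lower doses may cluster without a deposit, and long-chain samples can be slow to equilibrate.

7. **Dilute some flocs to below their onset.** This tests whether the aggregation is reversible.

8. **Choose the next doses from the pattern.** When only the long-chain tubes respond, try more short PEG first, up to about 300 mg/mL from a stronger stock. When 15 mg/mL responds and the blank does not, drop the large multiplier and search lower. Otherwise, test finer steps around the lowest clustering dose and work just above the refined threshold.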